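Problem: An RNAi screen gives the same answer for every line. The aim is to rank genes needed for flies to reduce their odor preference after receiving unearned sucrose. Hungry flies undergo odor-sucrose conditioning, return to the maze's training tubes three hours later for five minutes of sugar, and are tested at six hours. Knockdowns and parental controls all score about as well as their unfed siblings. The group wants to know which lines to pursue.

The extra sugar was delivered in maze tubes, where even normal flies keep their learned approach. With no decline in the parental controls, the screen cannot reveal a knockdown that blocks one. Do not rank these lines yet.

Move the exposure into vials matching the starvation housing, using 25 ml vials with 3 ml of 1% agar and a lining of dried sucrose paper. Exclude added and stray odors, because a novel odor keeps the memory intact even there. Training can stay as it is, since vial exposure works whether or not it matches the training setting.

Start with the parental strains. Give five minutes at three hours, run plain-paper vials in parallel, and hold the flies on sugar-free agar until testing. Compute (rewarded choices − unrewarded choices)/total for ten or more reciprocal pairs per condition. Confirm that sucrose lowers this score and ordinary food does not. This local check matters because the effect is documented by only one laboratory.

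Then rescreen. Pursue lines that remember normally after plain paper but lose less performance after sucrose than their parents do.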